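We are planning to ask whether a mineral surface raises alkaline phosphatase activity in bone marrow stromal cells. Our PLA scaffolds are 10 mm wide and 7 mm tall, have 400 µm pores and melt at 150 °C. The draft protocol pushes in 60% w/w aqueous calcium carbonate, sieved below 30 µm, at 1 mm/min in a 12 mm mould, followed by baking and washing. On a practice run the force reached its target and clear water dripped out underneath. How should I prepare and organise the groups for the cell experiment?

Run as drafted, your experiment could suggest that mineral does nothing when the cells have hardly met any. Pressing at 1 mm/min tends to leave a scarce coating despite large pores and a normal force reading. The likely cause is that the slurry sheds its water during the long stroke and becomes too viscous to enter. The drips show only that the mould drains. Prepare the groups this way.

1. Crush a spare scaffold to find its yield load, and set a target below it. In your bore, 1200 N corresponds to about 10 MPa, calculated as force over bore area.

2. Weigh each dry scaffold, place it in the mould and add about 1 mL of slurry.

3. Make the essential change by pressing at 100–200 mm/min in displacement control, without slowing, until the target force stops the machine. Rehearse on a spare and reduce the trigger value if it overshoots. The slurry need only lose part of its water.

4. Bake at 155 °C for 45 minutes with the packed powder still supporting the struts. Pores should end up near 350 µm, whereas a full hour takes them below 300 µm.

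5. Cool, sonicate in water for 30 minutes, dry and reweigh.

6. Divide the gain by the final mass, expecting about 6–8%. Halve the decrease in pore width to estimate thickness, expecting 10–30 µm. Section spares and threshold their electron micrographs, looking for around 60% coverage and mineral in the core. If these fall short, examine the actual plunger speed first.

7. Seed verified scaffolds alongside uncoated controls of similar final pore width. Use independent coating batches, include cell-free blanks and normalise enzyme activity to DNA.

The penalty for slow pressing has not been well quantified. Before committing cells, you can check it by weighing spares made at your old and new speeds with everything else unchanged.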